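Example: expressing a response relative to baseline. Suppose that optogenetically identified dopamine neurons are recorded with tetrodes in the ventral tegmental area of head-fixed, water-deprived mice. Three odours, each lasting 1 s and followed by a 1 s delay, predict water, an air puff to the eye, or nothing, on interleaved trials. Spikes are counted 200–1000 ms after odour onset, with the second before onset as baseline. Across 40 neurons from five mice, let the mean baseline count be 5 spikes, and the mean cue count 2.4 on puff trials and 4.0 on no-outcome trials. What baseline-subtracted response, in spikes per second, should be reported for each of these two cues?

The obvious reading is that the puff cue suppresses firing while the no-outcome cue leaves it unchanged. To check this, we convert counts to rates, because the windows differ in length. Baseline is 5 spikes in 1 s, or 5 spikes per second. The cue window lasts 0.8 s, so the puff cue gives 2.4/0.8 = 3 spikes per second and the no-outcome cue gives 4.0/0.8 = 5 spikes per second. Subtracting baseline leaves −2 and 0 spikes per second, respectively.

Could the choice of window undo this? Dopamine neurons often respond to a stimulus with a brief, relatively unselective excitation before their firing reflects its value. Starting at 200 ms leaves out much of that early phase, which is appropriate when measuring the later response to what the odour predicts. The window also closes a full second before the outcome, so it contains no response to the puff itself.

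Suppose, as a rough illustration, that moving the start 50 ms earlier admitted an interval of firing at twice baseline. That would add half a spike to each count, giving responses of about −1.6 and +0.3 spikes per second. The puff cue would still suppress firing, the no-outcome cue would remain near baseline, and their difference would barely move. Erasing the suppression would take about 1.6 spikes above baseline per trial in that narrow interval, and any excitation shared by the odours would still preserve the contrast. Both cues are also measured with the same window, in the same neurons, on interleaved trials.

The straightforward reading holds. For 200–1000 ms after odour onset, report **−2 spikes per second for the puff cue** and **0 spikes per second for the no-outcome cue**.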